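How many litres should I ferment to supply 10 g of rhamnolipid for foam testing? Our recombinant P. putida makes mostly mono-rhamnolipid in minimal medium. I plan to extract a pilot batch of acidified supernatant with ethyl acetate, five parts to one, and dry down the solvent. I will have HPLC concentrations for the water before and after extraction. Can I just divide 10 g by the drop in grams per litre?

That would leave you short. In this extraction the water loses almost all its rhamnolipid, but between about a third and three quarters never arrives in the clear solvent. Run the pilot at pH 3, which reduces the interphase between the liquids, though you will still lose a third or more. Keep that layer. Assay the clear solvent and multiply by its measured volume, then divide by the starting rhamnolipid mass to get recovery. Size the fermentation as litres = 10 g ÷ (starting titer in g/L × recovery).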